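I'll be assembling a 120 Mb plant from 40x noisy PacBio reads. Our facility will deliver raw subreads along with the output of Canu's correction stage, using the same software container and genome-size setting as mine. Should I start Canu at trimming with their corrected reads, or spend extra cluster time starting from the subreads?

A version mismatch is what most people would ask about, and the shared container rules it out. That leaves the matter of feeding ready-processed data into the middle of a pipeline. This can go wrong when the processing differs from what the later stages were designed for. Reads corrected by CONSENT, for example, can give Canu a shattered and incomplete assembly, probably because their remaining errors fail its filters.

Such a mismatch requires a different corrector, and you don't have one. Your facility is giving raw reads to Canu's own first stage, so you will have an ordinary Canu run divided between two computers. Starting over would simply repeat their work.

Take their corrected reads, run trimming and then assembly, and keep the usual settings.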